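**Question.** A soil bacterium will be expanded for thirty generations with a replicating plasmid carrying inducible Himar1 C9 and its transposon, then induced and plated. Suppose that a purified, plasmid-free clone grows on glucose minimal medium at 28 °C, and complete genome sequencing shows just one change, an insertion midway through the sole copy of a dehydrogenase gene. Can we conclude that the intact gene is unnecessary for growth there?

**Model answer.** The obvious worry is a spare copy or suppressor mutation, but the genome sequence excludes both.

The procedure also relies on an activity staying off during prolonged growth, and imperfect repression lets rare events add up. Early transposition could destroy donors, kill cells and shrink the library. It probably accounts for the loss of C9 lines in Chlamydia, where E137K under promoter and riboswitch control is the better starting point.

Leakage may well occur here too, and this insertion could predate induction. However, that affects how many mutants are recovered and when they arise. Our question concerns one verified clone, whose growth means the same whenever its transposon moved. We can conclude that the intact gene is unnecessary under these conditions, with no need to repeat the work using a weaker enzyme.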